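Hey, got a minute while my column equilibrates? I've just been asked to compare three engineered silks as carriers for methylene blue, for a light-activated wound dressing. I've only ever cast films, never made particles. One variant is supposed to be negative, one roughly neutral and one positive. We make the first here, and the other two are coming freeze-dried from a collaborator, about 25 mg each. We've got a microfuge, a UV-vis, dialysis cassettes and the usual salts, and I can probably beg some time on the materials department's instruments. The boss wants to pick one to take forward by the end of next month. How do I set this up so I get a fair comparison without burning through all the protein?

I'd make particles by salting out, then load them by soaking. Practise on your in-house silk first.

- Ask how each was purified, since the route can shift particle charge and loading. Guanidinium may not fully erase that.
- Dissolve 10 mg of each in 6 M guanidinium thiocyanate, dialyse against 10 mM Tris, pH 8, spin, and match at 1 mg/ml by A280.
- Make three 2 mg batches each, adding ten volumes of 2 M potassium phosphate, pH 8. After two hours, spin and wash three times with water.
- Load 0.25 mg portions in darkness, measuring unbound dye at 664 nm against particle-free controls, then follow release in PBS at 37 °C.
- Borrow time for zeta potential and SEM on the particles, since assembly can change surface charge.

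The negative variant will probably load most, but stacked dye makes less singlet oxygen, so choose on bacterial killing, light versus dark. If particles prove troublesome, compare small films.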